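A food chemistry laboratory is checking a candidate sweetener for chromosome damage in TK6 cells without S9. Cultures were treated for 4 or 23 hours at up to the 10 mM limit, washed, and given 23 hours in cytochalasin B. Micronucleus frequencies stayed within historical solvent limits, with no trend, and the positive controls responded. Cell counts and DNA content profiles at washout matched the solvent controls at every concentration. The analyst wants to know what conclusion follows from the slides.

Start from how a micronucleus forms. A chromosome or fragment is left behind at mitosis and acquires its own envelope. Cytochalasin B then prevents the cell from splitting, so two nuclei mark a cell that divided during recovery.

It follows that the count depends on both damage and division. If a compound holds cells in G1, as oestradiol does, many may reach mitosis only after it has been washed away. That is a plausible, unproven reason why one day of treatment can miss such compounds, and why they warrant 48 hours of exposure before recovery.

Here, counts and DNA profiles at washout matched the controls. The cells kept cycling with the sweetener present, so the standard schedule gave it the intended opportunity to act. Evaluate the assay as usual.

1. Confirm that the solvent cultures grew normally and that each schedule had its own controls, harvested at 27 or 46 hours.
2. Document toxicity from parallel cultures without cytochalasin B. Doublings equal log2(final count/initial count), corrected for dilution, and relative population doubling equals 100 × treated doublings/control doublings.
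3. Justify the highest concentration. A toxic compound should bring relative population doubling to about 50%, but for a nontoxic one, reaching the limit concentration is sufficient.
4. Compare the frequency of micronucleated binucleate cells with the matching control. A positive requires a significant, concentration-related rise beyond historical limits.
5. Check that independent experiments agree, ideally three of them.

Provided those checks hold and no concentration shows a significant rise, report the sweetener as negative in TK6 cells without metabolic activation. Include the growth data and DNA profiles in the report. Nothing here calls for a longer treatment.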